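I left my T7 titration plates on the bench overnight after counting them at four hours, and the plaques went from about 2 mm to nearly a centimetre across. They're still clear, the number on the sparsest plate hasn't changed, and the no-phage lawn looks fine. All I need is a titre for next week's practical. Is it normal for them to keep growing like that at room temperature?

Yes, that's normal for T7. Most phage plaques stop expanding as the lawn reaches stationary phase, but T7 keeps spreading through older lawns, even at room temperature. With an unchanged count and a healthy control lawn, your four-hour result stands.

Use the count from a plate with well-separated plaques, ideally about 20 to 100, and divide by the volume plated in mL and the dilution. For example, 50 plaques from 0.1 mL of a 10⁻⁷ dilution gives 5 × 10⁹ PFU/mL. Keep the concentrated stock at 4 °C and make fresh dilutions on the day.

For the practical, aim for 20 to 50 plaques per plate. If the students can't count that day, refrigerate the plates after three to four hours so the plaques don't merge.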